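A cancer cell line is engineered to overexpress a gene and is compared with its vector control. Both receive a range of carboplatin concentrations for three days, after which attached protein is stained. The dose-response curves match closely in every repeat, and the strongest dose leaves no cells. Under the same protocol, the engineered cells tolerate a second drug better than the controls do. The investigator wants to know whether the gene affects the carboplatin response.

**Question 1. What would a quick verdict of "no effect" get wrong?**

It would treat a day-three snapshot as the final outcome, when substantial resistance might emerge later. The probable reason is that carboplatin damage develops slowly, so cells destined to die still contribute protein. Repeats agree because they all share the same timing. Killing at the strongest dose does not establish how quickly moderate doses work, and the second drug has its own timetable.

**Question 2. How should the investigator find out?**

The essential change is a longer exposure.

1. Treat both lines for 72 and 120 hours side by side, in at least three independent experiments.
2. Try 2,500 to 5,000 cells per well in 96-well plates, making sure that untreated cells grow throughout. Fix a spare plate at dosing.
3. Include weaker doses, since extra time tends to lower the IC50.
4. Express signals relative to each line's untreated wells at that time. Calculate IC50(engineered)/IC50(vector), and derive confidence intervals from the log ratios of the separate experiments.
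5. Check for a growth artifact by comparing GR = 2^[log(T/T0)/log(U/T0)] − 1 between lines. T is the treated signal, U the untreated signal and T0 the signal at dosing.
6. If the ratio moves with time, confirm it with another endpoint, such as late PARP and caspase-3 cleavage. Colony formation after washout tests lasting survival, and a washout arm helps distinguish more exposure from more waiting.

**Question 3. What can be claimed?**

For now, the investigator can say only that no difference was detected at 72 hours and that nothing longer was tried. Overlap at both times would support no detectable effect over those durations. Evidence for masking is limited, and some carboplatin resistance does show by day three, so neither a late difference nor the adequacy of 120 hours is guaranteed.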